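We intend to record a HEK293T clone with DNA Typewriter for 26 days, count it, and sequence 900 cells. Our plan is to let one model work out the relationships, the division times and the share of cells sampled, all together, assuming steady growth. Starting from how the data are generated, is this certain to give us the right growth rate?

It isn't guaranteed, but this approach gives realistic doubling times in HEK293T, and it is the right choice.

Begin with one cell dividing at rate b and dying at rate d. With r = b − d, the expected population is exp(26r). Descendants inherit ordered edits, so the tapes inform both ancestry and branching times. Sequencing retains a fraction of the cells, and the times of the retained branchings depend on that fraction as well as on b and d.

Any error in times or fraction can therefore reach r. In this system, re-dating a frozen UPGMA tree with SciPhy more than doubles r, and imposing the counted fraction lowers it by around a sixth. Your plan avoids both. Expect a fitted fraction about tenfold below the counted one. It is an effective parameter that may reflect uneven sampling or changing growth, neither of which is proven.

Rearranging the population formula gives your check: r should be near ln(final count)/26, with ln(2)/r a credible doubling time. Go ahead with SciPhy in BEAST 2, using per-tape rates, unequal insertion probabilities and a 26-day origin, and allow about two weeks.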